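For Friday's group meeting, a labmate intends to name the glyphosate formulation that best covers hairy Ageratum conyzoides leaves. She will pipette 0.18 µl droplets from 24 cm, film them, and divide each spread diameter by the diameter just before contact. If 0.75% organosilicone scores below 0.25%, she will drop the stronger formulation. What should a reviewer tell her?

She would be discarding the one that covers more. In this very system, the stronger formulation scores lower but leaves a wet patch about a tenth to a third larger. The likely culprit is air bubbles, which widen the falling droplet and so increase her divisor.

She should examine the frames before contact and flag bubbly droplets, because these can also burst over a large area and might skew a comparison of footprints. Then she should measure the settled patches, holding liquid volume, height and timing constant, and name the winner by area.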